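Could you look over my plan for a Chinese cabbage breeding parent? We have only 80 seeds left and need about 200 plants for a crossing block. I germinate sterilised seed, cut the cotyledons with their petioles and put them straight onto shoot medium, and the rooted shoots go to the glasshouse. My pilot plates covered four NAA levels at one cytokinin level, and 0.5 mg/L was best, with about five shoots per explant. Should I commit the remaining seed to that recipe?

Keep the NAA at 0.5 mg/L and scale up, because your pilot tissue was handled exactly as your production tissue will be. Such a pilot can mislead when explants are later inoculated with Agrobacterium, which suppresses regeneration and raises the NAA optimum. That calls for tuning NAA on infected explants and giving 50 µM tenoxicam during germination only. Your cotyledons go directly from scalpel to shoot medium, so there is no infection to compensate for. Germinate on your ordinary medium, count shoots at about four weeks and root some spares.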